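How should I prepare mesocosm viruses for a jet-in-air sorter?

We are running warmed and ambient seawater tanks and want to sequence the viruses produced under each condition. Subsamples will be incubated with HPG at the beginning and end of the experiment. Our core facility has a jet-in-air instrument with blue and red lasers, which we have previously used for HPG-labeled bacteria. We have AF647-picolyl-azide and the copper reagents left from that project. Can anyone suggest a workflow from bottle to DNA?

Most people would reuse the bacterial protocol and stop the click after 15 to 30 minutes, fearing background and DNA damage. Virions are barely detectable on a cytometer, however, and that treatment can leave them in the noise.

Start instead with **six hours, no oxygen and very dilute dye**. This can give brighter particles and less background, with DNA still fit for sequencing. Removing oxygen preserves catalytic Cu(I) and should limit damage, while dilute dye probably sticks less but needs longer to react.

1. Incubate each subsample with 10 µM HPG beside a no-HPG partner. Five days is a reasonable start for coastal water.
2. Concentrate on 100 kDa filters and wash three times with 0.02 µm-filtered PBS.
3. Bubble every buffer and reagent with argon. Add fresh cocktail to reach about 250 µL containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and just 0.1 µM AF647-picolyl-azide.
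4. Cap with little headspace and leave for six hours in darkness at room temperature.
5. Wash on 100 kDa filters, stain with SYBR Gold, store at 4 °C and sort within 12 hours.
6. Plot AF647 against side scatter. Set the threshold using the partner clicked equally long, which also exposes overlapping chlorophyll fluorescence.
7. Lyse by liquid nitrogen freezing and alkaline treatment, then run multiple displacement amplification.

Six hours is not a proven optimum. Before committing all the tanks, split a labeled concentrate and its control between 30 minutes and six hours, and compare them at fixed settings. Use the shorter time only if it resolves the population adequately. Check sorted particles for both stains by microscopy, and compare viral contig recovery at equal particle counts and sequencing depth. Expect RNA viruses and genomes below 10 kb to remain hard to recover.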